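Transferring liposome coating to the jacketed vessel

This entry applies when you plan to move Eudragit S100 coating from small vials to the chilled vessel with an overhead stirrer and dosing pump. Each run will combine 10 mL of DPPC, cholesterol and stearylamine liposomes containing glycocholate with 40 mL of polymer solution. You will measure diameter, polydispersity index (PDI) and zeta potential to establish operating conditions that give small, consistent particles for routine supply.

Establish the feed rate first, and include fast feeds. Rapid addition lowers size and PDI for this formulation in equal-volume bench preparations. The vessel changes both scale and volume ratio, so confirm the benefit as follows.

1. Prepare about 100 mL of liposomes at 5 mM lipid and take all three measurements. Using one batch prevents starting differences from confusing the comparison. Avoid stocks near 10 mM, which clump visibly on coating.

2. Load 40 mL of 2.5 mg/mL S100 in 100 mM phosphate, pH 8, for each run. Keep it ice-cold and stir vigorously. Starting with polymer in the vessel ensures that incoming liposomes meet an excess.

3. Run three coatings at 10 µL/s, which takes about 17 minutes, three at 250 µL/s, which takes 40 seconds, and three by one quick syringe injection. Do not substitute a narrower range to suit the pump. At the bench, feeds from 5 to 50 µL/s give similar results and wrongly suggest that rate is unimportant.

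4. Stir each run for another 30 minutes, so that all have the same time to coat after feeding ends.

5. Compare diameter and PDI with the uncoated values. As a guide, well-coated particles grow by about a third and have a PDI slightly above 0.1. Use zeta potential only to verify coating, because it does not distinguish feed rates. Electron microscopy can expose clusters that a low PDI conceals.

6. Address remaining aggregation by maintaining fast stirring and diluting the feed. Additional stearylamine also helps, up to a 7:3:3 molar ratio of DPPC, cholesterol and stearylamine. Then test polymer concentrations below and above the starting value, since a deficit causes aggregation while an increase is not always beneficial.

7. Enter the best-performing feed method in the batch record. Treat rate as unimportant only if neither fast method helps, and specify 250 µL/s unless another method clearly does better.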